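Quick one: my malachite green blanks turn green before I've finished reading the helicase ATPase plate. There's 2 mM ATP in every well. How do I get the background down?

The likeliest cause is ATP hydrolysing in the acidic malachite reagent, which makes blanks climb as you read. Add sodium citrate shortly after the dye so that newly released phosphate can't form colour. The classic proportions are 50 µL sample and 800 µL reagent, followed after one minute by 100 µL of 34% citrate, which you can scale down for plates. Read at 620 to 650 nm after a fixed 20 to 30 minutes. With a kit, check whether it already includes a stabiliser.

- Lower the ATP reaching the dye. Diluting samples tenfold gives 0.2 mM, which most formulations tolerate, provided your signal stays measurable. Alternatively, use less ATP in the assay if it remains well above Km.
- Keep timing identical. Stop reactions with EDTA in excess over magnesium, then add dye and citrate with a multichannel pipette.
- If blanks are green immediately, suspect existing phosphate. Just 1% contamination of your ATP contributes 20 µM, so use fresh, high-purity, neutralised aliquots and disposable plastic.

To distinguish these, follow water, buffer alone and buffer plus ATP for 30 minutes after adding dye. A rising ATP signal means acid hydrolysis, a high initial one means contaminated ATP, and green buffer implicates a buffer component.

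Prepare phosphate standards in the same buffer and ATP, and subtract time-matched no-enzyme blanks. If background still swamps the signal, switch to an NADH-coupled assay at 340 nm, which handles 2 mM ATP comfortably.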